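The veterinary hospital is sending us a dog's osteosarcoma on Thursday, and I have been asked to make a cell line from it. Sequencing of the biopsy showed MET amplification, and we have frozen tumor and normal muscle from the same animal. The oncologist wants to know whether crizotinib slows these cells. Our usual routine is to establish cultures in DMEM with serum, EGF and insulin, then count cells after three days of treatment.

I should put hepatocyte growth factor (HGF) in the very first flask and test crizotinib both with and without it. Extra copies of MET do not guarantee that the receptor works without its ligand. The dog's stroma may have supplied HGF, and our usual additives may not replace it. Starved cells would barely divide, leaving the drug little growth to block.

Most of the digest will get 250 ng/mL, a starting dose to lower after banking, and a small flask will get none. I will compare MET copy number in tumor and early passages by qPCR, in case other cells take over.

The assay needs vehicle, HGF, 500 nM crizotinib, and both together. I will calculate doublings as log2(final count/starting count) and compare drug with vehicle at matching HGF levels. A stalled control cannot establish resistance.

Support for this comes from limited mouse work, and laboratories disagree, so my paired flasks must settle it for this dog. If amplified cells thrive unsupplemented, I will drop HGF, which could blunt their drug response.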